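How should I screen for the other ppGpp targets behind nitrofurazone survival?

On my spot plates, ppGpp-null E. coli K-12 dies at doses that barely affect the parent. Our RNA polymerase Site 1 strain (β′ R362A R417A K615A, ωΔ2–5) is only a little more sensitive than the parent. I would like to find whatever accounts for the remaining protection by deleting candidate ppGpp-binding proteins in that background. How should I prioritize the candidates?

The usual approach assigns the gap between the site mutant and the ppGpp-null strain to other targets, but that assumes the site is fully inactivated. Your allele came from low-resolution structures and mainly removes phosphate contacts, leaving most of the guanine pocket. It can greatly understate the role of Site 1, so your screen could be chasing protection that Site 1 itself supplies. Residual binding is a plausible reason, though you would need to measure it. Settle this before ranking candidates.

1. Sort the contacts in the elongation complex structure into base, sugar and phosphate groups, and mark those your allele spares.

2. Make β′ K615A I619A D622A Q623A with intact ω. I619 packs against guanine, D622 and Q623 read its pairing edge, and K615 contacts the backbone.

3. Titrate purified elongation complexes from the parent and both mutants against 0.1 µM radiolabeled ppGpp, then spot onto nitrocellulose. Fit fraction bound = Bmax × C/(Kd + C), with C as complex concentration. Wild-type Kd should be around 17 µM, an approximate value because complexes can precipitate above 12.5 µM. Pocket-mutant binding should be too weak to fit.

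4. Repeat your nitrofurazone series with the new strain included. Expect it to be nearly as sensitive as the null.

5. Put the pocket mutation into the null background and test doses that leave measurable survival. Sensitivity should not rise. This matters because the altered polymerase runs slightly faster and pauses less by itself.

6. Confirm that ppGpp no longer enhances pausing in single-round transcription, while growth without amino acids and starvation-induced rRNA repression persist. A Site 2 control, β′ N680A K681A, should have impaired starvation responses and normal damage survival.

7. To check repair, measure lesion removal within 40 minutes of ultraviolet exposure, since mutants largely catch up by one hour.

Screen only if a reproducible gap remains, and use the pocket mutant as your background. Low ultraviolet doses are worth trying, because a small gap there hints at additional targets.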